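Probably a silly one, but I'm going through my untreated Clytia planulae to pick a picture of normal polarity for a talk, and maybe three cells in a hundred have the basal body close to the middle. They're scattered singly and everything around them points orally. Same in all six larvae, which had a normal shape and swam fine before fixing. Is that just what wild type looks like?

Yes, that sounds like ordinary wild type. A few isolated cells with a nearly central basal body are unsurprising in a growing epithelium, where some will have just divided or still be differentiating. Pick a representative field, odd cells included, and add an arrow marking the oral direction.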